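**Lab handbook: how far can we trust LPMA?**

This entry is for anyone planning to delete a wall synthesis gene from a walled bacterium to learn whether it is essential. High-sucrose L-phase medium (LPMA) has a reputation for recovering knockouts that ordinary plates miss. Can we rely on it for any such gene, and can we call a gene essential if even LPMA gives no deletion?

Without LPMA, you can miss a viable mutant. In walled *Kitasatospora viridifaciens*, selection on routine maltose-yeast extract medium (MYM) gives no *murG* deletions. Selection on LPMA gives them, and the mutants subsequently develop and sporulate on MYM like the parent.

That is a workable route for that gene in that strain, but elsewhere it is something to test. The related gene *mglA*, whose product substitutes for MurG, is easily deleted on MYM. Nor does LPMA rescue everything: in a wall-deficient derivative, it does not give cells entirely lacking both genes.

1. **Check the genome for a backup enzyme.** A candidate makes a repeatedly failing knockout more suspicious, especially when other deletions work.
2. **Make complete LPMA, with horse serum.** High osmolarity might act by inducing the backup gene, but that idea is too tentative to justify dropping ingredients.
3. **Plate one transformation on both selective media.** Using the same cells for LPMA and routine agar keeps transformation quality from confusing the comparison.
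4. **Include a dispensable gene deletion on both.** If this control fails, the absence of your mutant tells you little.
5. **Score confirmed deletions per colony screened.** Use PCR and tally each medium separately, because a resistant colony can still carry the target.
6. **Keep LPMA candidates on LPMA throughout construction.** It is hard to say which stage depends on it, so wait until sensitive PCR shows no intact copy.
7. **Move the mutant to routine agar beside its parent.** Compare them after about a week, or the usual development time for your species. Look beyond appearance, as the normal-looking *murG* mutant has increased sensitivity to penicillin and ampicillin.

If only the control deletions appear, record the target as not recovered on either medium and proceed to conditional depletion. If either medium gives confirmed target deletions, build your strain on that one.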